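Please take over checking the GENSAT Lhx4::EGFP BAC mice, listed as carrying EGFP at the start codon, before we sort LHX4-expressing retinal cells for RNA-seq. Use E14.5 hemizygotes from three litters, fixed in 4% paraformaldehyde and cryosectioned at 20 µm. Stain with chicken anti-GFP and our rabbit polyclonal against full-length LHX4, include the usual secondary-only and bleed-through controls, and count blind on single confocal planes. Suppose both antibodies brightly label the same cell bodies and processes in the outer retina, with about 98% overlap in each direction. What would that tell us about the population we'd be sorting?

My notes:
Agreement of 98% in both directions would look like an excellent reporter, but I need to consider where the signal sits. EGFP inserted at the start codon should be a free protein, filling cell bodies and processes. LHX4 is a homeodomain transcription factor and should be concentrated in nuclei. A faithful reporter should therefore give stained nuclei inside green cells, so why would the LHX4 antibody trace the processes too? The controls cover bleed-through and background, and recognition of a relative such as LHX3 would still look nuclear. The rabbit channel may well be showing the reporter itself. I only have the listing's word for where EGFP begins. If any LHX4 coding sequence remains in frame ahead of it, a polyclonal against the full-length protein could bind that fragment wherever GFP goes. Overlap would then approach 100% even in the wrong cells, as it would if our staining reagents cross-reacted.

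So this result wouldn't establish that we'd be sorting LHX4-expressing cells, although the line may be good. Before sorting, I'll sequence the junction from the 5′ untranslated region into EGFP and translate it, looking for retained residues. I'll also judge fidelity without this serum, by counting GFP cells against in situ probes for Lhx4 sequence that the reporter transcript lacks.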